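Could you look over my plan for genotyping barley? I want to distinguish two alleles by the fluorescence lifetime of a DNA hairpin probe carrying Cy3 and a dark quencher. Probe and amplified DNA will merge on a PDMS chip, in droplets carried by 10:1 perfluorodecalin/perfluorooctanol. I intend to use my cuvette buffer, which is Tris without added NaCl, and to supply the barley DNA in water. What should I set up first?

Start by putting both the probe and the barley DNA in buffer containing 150 mM NaCl. DNA supplied in water would dilute the salt as the streams merge. A suitable starting recipe is 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, with 1 µM probe.

In your carrier, a fluorescein/dabcyl DNA hairpin gives a distorted decay at low salt, and 150 mM NaCl removes the distortion. That same salt change does nothing to its decay in a cuvette, so good cuvette performance cannot vouch for your buffer. An effect of the droplets could end up in your allele calls.

Your sequence and dyes differ, and the finding may not transfer to them. Divide one equilibrated sample of folded probe between a cuvette and droplets, and measure both on the same instrument. Lifetimes or amplitudes that differ by more than repeat scatter mean the format is affecting the probe. Since salt can alter binding, also confirm that it still binds its target. When the decays agree and binding holds, begin genotyping in that buffer.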